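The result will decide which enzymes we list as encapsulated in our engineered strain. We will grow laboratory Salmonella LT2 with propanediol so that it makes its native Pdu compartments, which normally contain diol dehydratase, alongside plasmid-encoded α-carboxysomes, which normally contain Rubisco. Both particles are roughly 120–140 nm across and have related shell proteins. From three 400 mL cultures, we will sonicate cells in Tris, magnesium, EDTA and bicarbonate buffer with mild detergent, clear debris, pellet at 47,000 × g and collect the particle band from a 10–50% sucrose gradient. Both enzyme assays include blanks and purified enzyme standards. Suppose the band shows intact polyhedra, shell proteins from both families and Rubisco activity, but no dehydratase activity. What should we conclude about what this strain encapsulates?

The gradient separates particles by sedimentation, so two compartments of similar size could share a band, and their outlines would not reliably distinguish them. Related shell proteins can also assemble together. Finding both families could therefore mean two intact populations, hybrid shells, or carboxysomes accompanied by Pdu shell fragments. Free Rubisco is a smaller worry, since it sediments far more slowly than a compartment and should mostly stay behind, although aggregated or surface-bound enzyme could follow the particles.

Sonication breaks cells, but it can also break shells. Your buffer and lysis method suit the robust α-carboxysome, whereas Pdu compartments are more fragile and are normally isolated by gentle lysis with potassium salt and propanediol present. If they rupture, their dehydratase could remain in the supernatant while shell pieces travel onwards. The intact polyhedra you see might then all be carboxysomes, even though the cells contained properly loaded Pdu compartments.

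The buffer could also silence enzyme that stays inside. Diol dehydratase is stabilised by its substrate, which you wash away, and contains calcium, which EDTA can remove. Magnesium would occupy much of the EDTA, but calcium binds it more tightly, so that protection is incomplete. Your purified standard shows that the assay works, yet it has not been through the extraction and says nothing about survival. Thus leakage, inactivation and a real failure of packaging could all give the same result.

You should list Rubisco as probably encapsulated and diol dehydratase as undetermined, without concluding that the strain excludes it or makes hybrid shells. I am confident that the negative result cannot settle this, and I consider loss during preparation a substantial risk. Before finalising the list, take the propanediol-grown parent strain through the identical procedure, and follow dehydratase protein and activity through the lysate, supernatant and band for both strains. Only if the parent's particles retain the enzyme, while your engineered strain makes it but yields particles without it, should you suspect altered encapsulation.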